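Finding only *Schellackia* in a reptile's blood PCR, one might score the animal free of *Hepatozoon*. But a common primer pair, although designed for *Hepatozoon*, favours the former parasite in mixed infections. The animal's status stays open until it is tested another way.

Similarly, a plant transcript can dominate a set of clones while being rare in the leaf. Versions from duplicated first exons amplify unequally, probably owing to different leaders. In both cases, apparent abundance partly records the assay's preference.

**Worked case**

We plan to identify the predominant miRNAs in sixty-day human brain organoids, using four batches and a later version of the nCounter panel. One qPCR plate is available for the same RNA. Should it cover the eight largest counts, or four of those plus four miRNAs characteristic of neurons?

Following up only strong signals leaves weakly recognised sequences untested, although their loss raises every other share. The probes take the primers' role, and a neuronal miRNA could be the masked parasite or transcript. The wrong species would then be declared predominant.

The human v1 kit can indeed miss miR-124 when qRT-PCR indicates that it dominates induced neurons. Since the cause is unknown, later versions can be neither blamed nor cleared without a test.

Take the second option, including miR-124, and run synthetic miR-124 on the panel, where it should count well. If the panel misses it and qPCR finds it abundant, select two anchors reliable on both platforms. Average their values of anchor counts × 2^(anchor Cq − miR-124 Cq), enter this as a qPCR-derived count, and recalculate all shares and ranks.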